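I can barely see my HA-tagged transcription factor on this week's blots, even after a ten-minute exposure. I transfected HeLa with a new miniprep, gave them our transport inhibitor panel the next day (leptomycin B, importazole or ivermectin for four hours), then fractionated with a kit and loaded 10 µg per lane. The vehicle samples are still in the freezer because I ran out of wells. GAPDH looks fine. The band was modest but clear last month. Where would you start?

I'd start by running the frozen vehicle samples beside a treated pair and, if you have any, last month's lysate. My bet is poor transfection from the new miniprep, since three different inhibitors are unlikely to erase the protein in four hours.

If vehicle is faint and the old lysate is clear, suspect the DNA. Minipreps can carry endotoxin, and RNA inflates the concentration reading. Check it by digest, sequence it if it came from a new colony, and compare it with the old prep or an endotoxin-free midiprep. Spike in 10% GFP plasmid to see transfection efficiency before harvesting.

Next comes poor nuclear recovery, which GAPDH won't reveal. Reprobe your existing membrane for a soluble nuclear protein such as HDAC1. If that is weak, extract longer with thorough vortexing, or boil and sonicate the residual pellet in SDS buffer.

If the old lysate is faint too, use fresh anti-HA, secondary and ECL. If vehicle is clear and only treated lanes are faint, check for cell loss and try one to two hours of treatment.

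Next time, load 20 to 30 µg and save some whole-cell lysate, so you can tell poor expression from loss during fractionation.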